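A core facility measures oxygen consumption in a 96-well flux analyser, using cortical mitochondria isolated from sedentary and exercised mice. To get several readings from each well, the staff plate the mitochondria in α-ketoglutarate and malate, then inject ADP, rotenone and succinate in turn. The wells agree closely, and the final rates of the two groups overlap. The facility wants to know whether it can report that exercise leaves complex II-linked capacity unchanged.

Work out what sets the final rate in a well. As a simple model, write it as J = C × f, where C is the capacity for succinate oxidation and f is the fraction left uninhibited. The ratio of two groups' rates equals the ratio of their capacities only if f is the same in both.

Oxaloacetate lowers f by inhibiting succinate dehydrogenase. Rotenone restricts its production from malate, but leaves aspartate aminotransferase working:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Injections remove nothing from a well, so the plating substrates are still acting when succinate arrives. Glutamate should raise f by consuming oxaloacetate, and α-ketoglutarate should lower it. In brain mitochondria, the latter can cost two-fifths of the rate or more. Because the loss can differ between groups, a gap of about a fifth can vanish, however closely the wells agree.

It follows that the comparison needs glutamate. All concentrations below are final values in the well.

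1. Plate in 10 mM glutamate and 2 mM malate, without α-ketoglutarate.
2. Inject 2 mM ADP with 10 mM pyruvate, and read complex I-linked respiration.
3. Inject about 1.5 µM rotenone, then 10 mM succinate, and read the plateau. Titrate both for your plates.
4. Use the fourth port for atractyloside to get the non-phosphorylating rate. Compare absolute rates too, since control ratios can stay constant when both rates fall.
5. Give each preparation separate α-ketoglutarate wells. Calculate suppression as 1 − J(α-ketoglutarate)/J(glutamate), and see whether the exercise effect depends on the background.
6. Confirm in further glutamate wells, injecting succinate before rotenone.

The evidence is limited and oxaloacetate's role is inferred, so step 5 is your check on this material. The groups may still match with glutamate. Until then, report succinate-supported respiration in α-ketoglutarate, malate and rotenone, noting that inhibition may have concealed a difference.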